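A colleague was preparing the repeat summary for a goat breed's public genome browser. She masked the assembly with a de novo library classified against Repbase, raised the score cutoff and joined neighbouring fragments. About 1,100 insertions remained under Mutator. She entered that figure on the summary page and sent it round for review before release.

The figure is not ready. Her filters improve the matches, but every match still inherits its library label, and mammalian Mutator labels have lacked transposase support. She should translate each contributing consensus in six frames and align it to the catalytic DDE domain of independent, trusted Mutator transposases, checking the three catalytic residues and surrounding blocks. Only families that pass, or share termini and target site duplications with one that does, should count. If none qualify, the page should say "none confirmed", with 1,100 footnoted. That wording leaves room for ancient, decayed elements.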